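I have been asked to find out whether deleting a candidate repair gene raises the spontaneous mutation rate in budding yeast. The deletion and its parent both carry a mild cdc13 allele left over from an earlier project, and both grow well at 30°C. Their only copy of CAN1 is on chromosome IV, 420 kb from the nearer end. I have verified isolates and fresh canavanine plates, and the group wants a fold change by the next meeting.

The usual approach is a fluctuation test at one reporter, read as the strain's general mutation rate. Its weakness in a capping mutant is that the answer can depend on position. Even in a healthy culture, a few cells may carry single-stranded DNA reaching more than 70 kb from a telomere. That DNA mutates so readily that a reporter at 50 kb can run about fourfold high, so good growth alone would not reassure me.

However, that effect dies away by roughly 90 kb, and our CAN1 is 420 kb in. The boundary may shift with allele and arm, but we are several times farther away. The ordinary test is right here, and I have no reason to move the reporter or image checkpoint foci.

1. I will streak both strains at 23°C, as usual for these stocks, and confirm that they are sensitive to canavanine.
2. I will start twelve independent cultures of each from separate colonies, using inocula small enough to make existing mutants unlikely.
3. I will grow them side by side at 30°C, in one batch of medium, to similar final densities.
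4. I will spread measured volumes on canavanine plates lacking arginine, and dilutions on nonselective plates, then incubate everything at 23°C.
5. From the counts, I will calculate each culture's final viable cell number N and mutant frequency f, and solve μ = f/ln(Nμ) numerically for the rate μ.
6. I will report each strain's median rate with its 95% confidence interval, along with the ratio of the medians. Medians keep an early jackpot from dominating.
7. If the difference looks twofold or smaller, I will add cultures before drawing a conclusion.

A clear increase can then be reported as the deletion's effect on mutation rate in this background.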